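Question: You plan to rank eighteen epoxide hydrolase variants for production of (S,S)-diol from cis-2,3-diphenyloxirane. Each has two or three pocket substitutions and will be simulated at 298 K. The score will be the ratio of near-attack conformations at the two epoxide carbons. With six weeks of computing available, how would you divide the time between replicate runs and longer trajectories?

Model answer: Before allocating replicates, I would note that the score is taken earlier than the event it predicts. If a later stage imposes new demands, repetition only measures the early stage more precisely. Arabidopsis chromosomes illustrate this: they can appear repaired in the first meiotic division yet fragment in the second, probably because cohesion had held the pieces in place. Scoring more first divisions would not expose that.

Here the unobserved stage is the transition state, which classical trajectories never reach. Both reacting carbons bear phenyl groups, whose steric clashes and orbital alignment apparently settle the competition only there. For this substrate, converged counts identify the major enantiomer at about chance level. Errors of roughly 10 kJ/mol occur in either direction, enough to put an (R,R)-selective variant first.

I would therefore spend the six weeks on transition states. For each variant, I would cut a 300–350-atom cluster and optimise the reactant and both transition states with B3LYP-D3(BJ)/6-31G(d,p), adding zero-point and solvation corrections to larger-basis energies. The parent and known variants of both preferences go first, to check reversals and define ties. The remaining time goes to ranking candidates by E(unwanted) − E(wanted), favouring large positive gaps with accessible barriers.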